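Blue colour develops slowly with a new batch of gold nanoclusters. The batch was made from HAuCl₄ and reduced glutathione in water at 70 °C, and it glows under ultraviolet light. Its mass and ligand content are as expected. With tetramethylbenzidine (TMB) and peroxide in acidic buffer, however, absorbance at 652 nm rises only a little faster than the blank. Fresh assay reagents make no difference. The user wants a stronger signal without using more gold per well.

Remake the clusters, raising the mixture to pH 10 before you heat it. Unadjusted, it lies near pH 2, which yields luminescent particles with poor peroxidase-like activity. Expect alkaline growth to improve the rate by a factor of about thirty. Repeating the characterization will not locate the fault, because fast and slow clusters have much the same mass and ligand content.

1. Add 2.00 mL of freshly prepared 20 mM HAuCl₄ to 14.72 mL of water. Rapidly mix in 3.00 mL of 20 mM reduced glutathione.
2. Add 280 µL of 1 M NaOH while the mixture is still unheated. Measure the pH and bring it to about 10. This step matters most.
3. Stir at 500 rpm and 70 °C for 24 hours. Leave out ethanol and borohydride, as both give a poorer catalyst.
4. Wash into phosphate-buffered saline three times in 10 kDa centrifugal units, spinning for 15 minutes at 5,000 × g each time. Pass the product through a 0.22 µm filter.
5. Assay with TMB and 1 M peroxide at about pH 3. Keep this buffer acidic regardless of how the clusters were grown, since activity drops at neutral pH.
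6. Fit the initial straight portion of the 652 nm trace and subtract the slope obtained without clusters. Dilute any sample that levels off early.

To confirm the repair, prepare a small batch without NaOH alongside and test both at the same gold concentration. This is worthwhile because the procedure has had little independent checking and is scaled from 1 mL reactions. Cores should measure around 1.7 nm, but accept the batch on its rate, however brightly it glows.

If the improvement is modest, verify the starting pH and test a range of NaOH additions. The best value could lie above 10, and a different ligand, metal or substrate needs its own screen.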